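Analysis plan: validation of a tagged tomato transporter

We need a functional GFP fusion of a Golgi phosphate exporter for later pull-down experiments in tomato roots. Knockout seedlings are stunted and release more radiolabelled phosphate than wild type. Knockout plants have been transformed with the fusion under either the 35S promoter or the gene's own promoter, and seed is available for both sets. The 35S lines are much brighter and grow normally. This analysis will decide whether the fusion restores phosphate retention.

The decision will rest on the native-promoter lines. Strong expression of an active Golgi exporter can raise efflux as much as its absence does, probably through a small pool at the plasma membrane. Relying on the bright lines could therefore make us discard a good fusion, even though they grow normally.

1. We will assay at least two independent native-promoter lines together with wild type, the knockout and the 35S lines, measuring each line's transcript level relative to wild type.

2. Seedlings will take up tracer for about two hours, receive a cold wash, and move to medium with unlabelled phosphate. At each time point, fractional efflux will be calculated as medium counts / (medium counts + tissue counts).

3. Sulfate release will be measured in the same lines. Unchanged values will argue against general leakage.

4. Both sets of transformants will be imaged at identical settings with a cell outline stain. We will inspect the outline specifically, since intense Golgi puncta can distract from weak surface fluorescence.

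5. Efflux will be compared between 100 micromolar brefeldin A and solvent alone. Excess loss through secretion should disappear, whereas loss through transporters already at the surface should be less sensitive. The latter prediction is untested and the drug affects other trafficking, so this evidence will only be supportive.

6. In a separate gain-of-function experiment, wild-type leaves will transiently receive the 35S construct or empty vector. A rise in efflux there cannot reflect failed complementation. Not every Golgi transporter produces one, so we will not assume it.

We will accept the fusion if efflux is normal at near-native expression, whatever the 35S lines do. High, phosphate-specific efflux with surface signal in those lines will be reported as suggesting active but partly misplaced protein. That will remain an inference, because we are not measuring surface transport directly.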